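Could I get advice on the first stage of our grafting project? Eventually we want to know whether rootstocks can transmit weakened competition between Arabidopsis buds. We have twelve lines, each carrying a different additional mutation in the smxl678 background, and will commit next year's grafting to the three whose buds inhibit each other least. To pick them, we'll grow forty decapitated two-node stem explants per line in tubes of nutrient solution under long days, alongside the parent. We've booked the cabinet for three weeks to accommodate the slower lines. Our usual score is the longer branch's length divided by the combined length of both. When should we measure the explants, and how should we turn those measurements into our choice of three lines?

The score runs from 0.5, when the branches are equal, to 1, when only one grows. The three lowest lines would seem the natural choice, but equal lengths indicate weak competition only if the buds have grown enough to compete.

Measured very early, two barely active buds will score near 0.5, so a slow line would look desirable. Somewhat later, a winner emerges and the score rises. Much later, the leading branch flowers and stops elongating, its inhibition may fade, and the second can catch up, bringing the score down again. Three weeks could therefore flatter fast lines, while one early date could flatter slow ones. With twelve lines of differing speed, any single day risks ranking development instead of inhibition.

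Forty explants per line should be adequate to separate substantial differences, although close neighbours will swap places by chance. Shared long days and nutrient solution are reasonable provided the tubes stay topped up, and the parent supplies the right baseline. The ratio removes overall size, but it cannot remove stage. Matching on combined length helps, although it compares one long branch with two half-length ones. Matching on the leader asks more directly what the second bud has achieved while its rival is growing strongly.

A fixed leader length could still catch a dwarf line after it has stopped. Timing from the leader's own activation avoids much of that problem, and requires only repeated lengths.

I would photograph the explants daily through the booking and calculate the usual score for each five days after its first bud begins sustained elongation. Explants in which neither bud grows should be counted separately, never scored as ties. Rank lines by mean score relative to the parent and take the lowest three. As one check, confirm from the curves that the leaders are still elongating then, and that low scores reflect two growing branches instead of two feeble ones. I am fairly confident in matching by stage, and less sure that five days is the ideal interval.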